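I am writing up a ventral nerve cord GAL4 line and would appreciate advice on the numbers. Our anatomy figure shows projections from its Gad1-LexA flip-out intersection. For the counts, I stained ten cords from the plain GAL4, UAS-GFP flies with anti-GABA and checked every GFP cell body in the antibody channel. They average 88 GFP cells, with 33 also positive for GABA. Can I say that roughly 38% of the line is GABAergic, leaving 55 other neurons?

Yes, your counts support both statements. The time to hold back is when the numerator comes from flip-out animals and the denominator from separate parent animals. Those genotypes use different reporters, and the intersection can label cells that the parent count never included, which inflates the percentage and shrinks the remainder.

Your intersection only supplied the picture of the projections. Both numbers came from the same parent cords, and you scored GABA only in cells carrying GFP. The 33 are therefore among the 88, and the ordinary calculation applies.

1. For each cord, divide the number of cells positive for both GFP and GABA by the total number of GFP cells.
2. In that same cord, subtract the double-positive count from the GFP total to obtain the number without detectable GABA.
3. Report the mean and spread of each quantity, along with the genotype and the sample size of ten.

You can write that about 38% of the labelled neurons were GABA-immunoreactive and that about 55 per cord were GABA-negative.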